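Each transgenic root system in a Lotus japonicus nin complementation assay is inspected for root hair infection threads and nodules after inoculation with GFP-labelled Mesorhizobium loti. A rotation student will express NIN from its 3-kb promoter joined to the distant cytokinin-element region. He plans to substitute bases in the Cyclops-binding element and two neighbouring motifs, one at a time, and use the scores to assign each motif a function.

Build the series on about 5 kb of enhancer, keeping roughly 2.4 kb upstream and 2.2 kb downstream of the 472-bp core. The reason follows from how a score arises.

1. A process is rescued when the relevant cells make enough NIN at the right time.

2. That expression depends on the enhancer fragment and promoter together. A mutant's score therefore reports whether everything remaining is sufficient.

3. If the intact construct barely suffices, losing a small contribution causes complete failure. Helpful and essential motifs then look identical.

4. A 1-kb fragment leaves little margin, giving infected nodules about half as often as 5 kb. Mutating the Cyclops-binding element removes root hair threads at either length, but nodule formation survives with 5 kb.

5. The starting construct must therefore approach wild type for every process. Check this by dividing positive root systems by all transgenic root systems, separately for threads, any nodules and infected nodules. Confirm infection by sectioning.

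This argument does not explain how the flanks help, and 5 kb is no proven minimum. Absolute necessity must be tested at the native locus.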